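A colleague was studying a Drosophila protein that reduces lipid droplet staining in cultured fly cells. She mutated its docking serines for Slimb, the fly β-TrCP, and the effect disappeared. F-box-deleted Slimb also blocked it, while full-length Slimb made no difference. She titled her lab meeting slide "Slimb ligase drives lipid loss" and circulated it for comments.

The title should read "Lipid loss requires the docking motif." Altering the site and masking it can both exclude other partners, and full-length Slimb may never mask it for long. Knock out the single fly gene, inducibly if necessary, and compare wild-type and mutant protein against vector, with and without Slimb add-back. The original title holds if wild type's advantage vanishes and then returns. Activity surviving RNAi would leave the question open. Evidence from human cells is sparse and contradictory, so test this directly in fly cells.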